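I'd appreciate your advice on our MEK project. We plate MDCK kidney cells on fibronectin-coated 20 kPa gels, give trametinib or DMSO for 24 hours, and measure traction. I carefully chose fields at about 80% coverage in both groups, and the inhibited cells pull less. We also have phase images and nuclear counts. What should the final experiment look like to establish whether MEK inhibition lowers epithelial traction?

The essential addition is a fully closed monolayer for both groups. Control traction can fall nearly threefold as the sheet closes, while MEK-inhibited cells can remain at an intermediate level. Your decrease could thus become an increase without the treated cells changing at all. The evidence is slim, so don't assume that size or threshold on your gels.

1. Pilot seeding so both groups reach 80% and 100% with the same culture time and 24-hour exposure. Trametinib cultures may need more cells.
2. Run all four conditions together, on two or three gels each, at least three independent times. Never count almost closed fields as closed.
3. Record coverage, cell density and root mean square traction over cell-covered area, using fixed reconstruction settings.
4. Average within gels, then experiments. Find E = ln(T_trametinib / T_DMSO) per state, and give E_100 − E_80 a confidence interval across experiments.
5. Plot absolute traction against coverage, and against density in case crowding contributes.

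If DMSO traction falls while trametinib traction stays flat, tightly estimated and above noise, conclude that inhibited cells lack the drop that accompanies confluence.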